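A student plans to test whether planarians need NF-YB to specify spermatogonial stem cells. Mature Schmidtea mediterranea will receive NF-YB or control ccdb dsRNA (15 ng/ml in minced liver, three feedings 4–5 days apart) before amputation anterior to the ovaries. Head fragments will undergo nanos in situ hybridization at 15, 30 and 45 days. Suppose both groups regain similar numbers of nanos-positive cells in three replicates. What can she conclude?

I like the logic of the amputation, because head fragments lack gonads and must specify germ cells afresh. But a negative result depends on NF-YB being depleted when that happens, and the ccdb control can't show this.

So how much knockdown should I expect? Planarian feeding protocols typically use roughly tens to hundreds of micrograms of dsRNA per millilitre. At 15 ng/ml, she is about a thousandfold or more below that, and a meal of a few microlitres delivers only tens of picograms. Dosing also stops before amputation, leaving weeks for expression to recover. RNAi can persist through regeneration, but only if it was established first. Even partial NF-YB expression might support specification, and here I'd expect nearly normal levels.

I think she can conclude only that this treatment didn't prevent nanos-positive cells from returning. Failed knockdown is the likeliest explanation, so the requirement for NF-YB remains untested. She should check whether ng/ml is a slip for μg/ml, use an established dose, resume dsRNA feeding once the fragments can eat, and measure NF-YB transcript at amputation and each sampling time. Testis defects in intact treated siblings would confirm functional knockdown. Normal reappearance of nanos-positive cells would then support NF-YB being dispensable for their specification.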